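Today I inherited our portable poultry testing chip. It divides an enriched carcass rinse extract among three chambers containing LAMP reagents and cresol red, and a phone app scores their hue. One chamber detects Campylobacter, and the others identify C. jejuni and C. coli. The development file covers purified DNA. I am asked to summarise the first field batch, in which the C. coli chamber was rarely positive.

The phone sees only acidification, so a chamber could amplify weakly and keep its starting hue. Rinse extract might affect just one primer set, however good it looked on clean DNA. I will spike target-free rinse with 1 to 10,000 CFU in replicate tenfold steps, process it normally, and compare hue, a gel of the chamber contents and qPCR for each target. Wherever a target lags or remains unvalidated, its negatives from Campylobacter-positive samples need qPCR. Until then, my summary will call them "not detected by colour, unconfirmed".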